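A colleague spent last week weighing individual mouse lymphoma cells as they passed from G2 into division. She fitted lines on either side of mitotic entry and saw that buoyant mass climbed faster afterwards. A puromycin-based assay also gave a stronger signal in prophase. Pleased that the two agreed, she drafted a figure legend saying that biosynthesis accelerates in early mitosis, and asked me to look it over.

The legend is premature. Mitotic swelling can steepen the trace, possibly through ion uptake, even while translation rises. She should weigh cells again in vehicle or EIPA, starting at 10 µM one to four hours before mitosis, and verify that swelling is suppressed while G2 growth continues. She should then compare mitotic-to-G2 rate ratios and repeat the translation assay in both arms. If the excess disappears with translation unchanged, it is swelling-associated. If it survives, extra biosynthesis is more plausible. If translation drops too, the experiment cannot distinguish the two.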